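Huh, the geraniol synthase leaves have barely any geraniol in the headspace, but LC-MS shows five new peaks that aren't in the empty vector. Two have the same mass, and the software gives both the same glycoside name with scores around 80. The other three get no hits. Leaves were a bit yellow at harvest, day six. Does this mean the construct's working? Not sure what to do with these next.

Yes, the construct is probably working. Assuming this is benthamiana, the leaves readily glycosylate geraniol and oxidise some towards geranic acid, so little escapes into the headspace. Your five peaks could well be those conjugates, although stress metabolites are also possible, especially if the empty vector leaves stayed greener.

Treat the software name as a suggestion. The two matching peaks could be isomers, or one could be a larger conjugate fragmenting in the source. Missing hits are normal because libraries cover these compounds poorly. Start with your existing data, grouping coeluting ions and checking for formate, ammonium and sodium adducts. Then look in MS/MS for losses of 162.053 for hexose, 132.042 for pentose, and 86.000 or 43.990 for malonylated forms.

The quickest convincing experiment is to release the geraniol. Extract about 100 mg of frozen powder in 1 mL of 80% methanol, dry it down and redissolve in citrate phosphate buffer at pH 5. Incubate overnight at 37 °C with a broad glycosidase preparation such as Viscozyme, in a sealed glass vial under hexane. Run the hexane on GC-MS against geraniol, nerol and geranic acid standards, including empty vector and no-enzyme controls. Almond beta-glucosidase is an alternative, but can miss malonylated and disaccharide forms. Geraniol released well above both controls would settle it.

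For the next infiltration, harvest on days three, four and six from at least three plants, with Agrobacterium at an OD600 of about 0.3 and matched controls. Products should appear before the yellowing, whereas stress compounds should track it. Freeze samples immediately and keep extracts cold, since malonyl esters degrade easily.

If hydrolysis releases nothing, feed control leaves roughly 0.5 mM geraniol and see whether the same peaks appear a day later. If they don't, check synthase expression, then try coexpressing a GPP synthase to improve supply. Also spike geraniol into a headspace sample to confirm that your setup detects it.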